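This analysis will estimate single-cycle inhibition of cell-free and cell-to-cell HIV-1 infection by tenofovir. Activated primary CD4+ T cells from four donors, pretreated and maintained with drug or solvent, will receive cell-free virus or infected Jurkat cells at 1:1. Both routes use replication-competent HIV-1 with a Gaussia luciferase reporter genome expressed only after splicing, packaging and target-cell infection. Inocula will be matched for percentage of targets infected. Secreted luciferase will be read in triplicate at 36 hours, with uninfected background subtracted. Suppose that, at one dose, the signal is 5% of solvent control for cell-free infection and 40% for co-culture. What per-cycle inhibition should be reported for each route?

Let's first ask whether 36 hours gives us one cycle, since the virus can replicate. A newly infected T cell takes roughly a day to release progeny, and the next cell needs roughly another 12 to 24 hours to reverse transcribe, integrate and secrete appreciable luciferase. Second-round signal is therefore only beginning when we read. For two rounds at 40% each to mimic stronger inhibition, we would get 16%, still well above 5%, even if the second round dominated. A small late contribution won't explain the gap or move our estimates much.

Could the Jurkat cells supply signal themselves? The reporter stays silent in a producer until it has been spliced, packaged and delivered by infection, so simple donor expression is excluded. Infection among donors could add some, but it would have to supply over a third of the control signal and escape the drug to explain the gap. We have no indication of that, and a donor-only well would confirm it.

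So we subtract each remaining fraction from one and report about 95% inhibition per cycle for cell-free infection and 60% for cell-to-cell infection in co-culture, at this dose and matched infection level. Eight times as much relative signal survives in co-culture, and no correction for multiple rounds is needed.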